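Why might a sick strain improve just by being grown? A yeast knockout kept in a library can withstand overnight drug treatment that kills the same knockout newly made. Successive subcultures have probably favoured compensating mutations, so the old stock conceals the true damage.

Similarly, yeast with a heat-labile DNA ligase can appear rescued by deleting another gene, when their ligase has actually become stable. A suppressor mutation, enriched during growth, is a possible explanation, and the deletion may get undeserved credit.

The likely common thread is that cells suffering least contribute most to later generations.

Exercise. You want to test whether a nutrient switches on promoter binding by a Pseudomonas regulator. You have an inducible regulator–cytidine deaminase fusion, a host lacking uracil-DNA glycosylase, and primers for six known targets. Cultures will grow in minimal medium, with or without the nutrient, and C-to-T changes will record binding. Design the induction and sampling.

Solution. The record is stored in dividing cells, and writing it may harm them. Heavily edited cells correspond to the original sick yeast, and their lightly edited neighbours to the suppressed ones. If the nutrient promotes binding, that culture acquires more mutations and may subsequently lose more of its record. A late comparison could wrongly suggest little response. Remaking a strain helps expose the yeast problem, but here the burden arises afresh with every induction, so the sample's age must also be controlled.

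Although edits are inherited, their frequency can peak near 24 hours and then decrease at all monitored promoters, probably through outgrowth. Fresh inducer and gentle passaging do not guarantee a continued rise. Determine the best duration in both media. Start three cultures per condition, induce at an OD600 of about 1.0, and dilute fivefold into fresh inducer every 12 hours. Sanger-sequence the six targets at 12, 24, 36 and 48 hours, and compare the conditions at matched times up to the peak, before either curve falls.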